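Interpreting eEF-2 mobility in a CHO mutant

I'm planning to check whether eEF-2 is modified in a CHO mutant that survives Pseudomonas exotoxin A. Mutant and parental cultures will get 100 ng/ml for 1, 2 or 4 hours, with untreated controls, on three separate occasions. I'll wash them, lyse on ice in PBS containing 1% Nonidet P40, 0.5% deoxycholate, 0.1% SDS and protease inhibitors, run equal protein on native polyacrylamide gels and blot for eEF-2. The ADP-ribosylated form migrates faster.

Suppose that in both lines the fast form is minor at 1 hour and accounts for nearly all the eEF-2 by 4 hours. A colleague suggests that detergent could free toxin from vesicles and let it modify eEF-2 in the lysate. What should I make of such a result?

Identical lysis would not necessarily make this error cancel between the lines. A trafficking mutant could hold toxin in vesicles while the parent delivers it to the cytosol, and detergent would erase that distinction. Untreated controls contain no toxin and cannot test this. Nor is the time course decisive, because internalised toxin may also accumulate with exposure.

The question is whether the lysate reaction could convert nearly all of the roughly millions of eEF-2 molecules per cell. The dose is only about 1.5 nM, washing removes most of it, and only a fraction of the retained toxin has undergone the cleavage and reduction that activate it. The buffer supplies neither reductant nor NAD. Lysis dilutes cellular NAD, eEF-2 and toxin by roughly tens of times or more, and ice slows catalysis further. Some conversion is possible, but near-complete conversion during a short, cold extraction is unlikely. The 1-hour samples also show that the same handling produces little modification after a full hour of uptake. Matching kinetics would require an artefact in the mutant to happen to track intoxication in the parent.

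The lines might also differ in the intrinsic charge of their eEF-2, through a substitution or altered diphthamide. That could confuse band assignments, so each needs comparison with its own untreated lane, but it would not create a progressive, toxin-dependent shift.

The likeliest reading is therefore that toxin reaches the cytosol and ADP-ribosylates most eEF-2 in both lines. Mixing washed, 4-hour-treated mutant cells with untreated parental cells before lysis would answer the colleague directly, and the added eEF-2 should stay slow. Survival then needs an explanation other than failed entry, such as a small unmodifiable pool of eEF-2 or recovery after exposure. Measuring protein synthesis at 4 hours and later would help distinguish these.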